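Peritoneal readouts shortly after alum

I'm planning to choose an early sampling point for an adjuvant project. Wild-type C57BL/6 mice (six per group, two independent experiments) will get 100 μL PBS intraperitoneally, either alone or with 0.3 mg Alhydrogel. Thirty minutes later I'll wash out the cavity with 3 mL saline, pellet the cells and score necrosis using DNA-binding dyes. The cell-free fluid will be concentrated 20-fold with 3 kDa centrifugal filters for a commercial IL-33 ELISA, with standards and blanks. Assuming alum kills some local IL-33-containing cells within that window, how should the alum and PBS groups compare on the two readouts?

Let's start with the timing. IL-33 is stored ready-made in the nuclei of cells such as the mesothelial lining, and it escapes when their membranes fail. We need no new synthesis, so 30 minutes is long enough. The same membrane failure lets impermeant DNA dyes in, although the cells we wash out need not be the ones that supplied the IL-33.

Could we be concentrating something that fools the ELISA? Alhydrogel forms micron-sized aggregates, and most should come down with the cells. Soluble debris will be concentrated, but it would have to bridge two specific antibodies or stick strongly to the plate to create a false increase. That is unlikely to dominate a blocked, washed sandwich assay. Clarifying the fluid before concentration and running an alum-only mock sample would cover carryover cheaply.

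We should also consider the opposite error, since alum adsorbs proteins and could carry IL-33 into the pellet. To erase the difference, it would have to remove nearly all the extra cytokine. We have only 0.3 mg, with abundant peritoneal protein and phosphate competing for its surface, so partial loss is more plausible. The 3 kDa membrane retains both full-length and processed IL-33, and concentrating 3 mL to about 150 µL offsets much of the lavage dilution.

Finally, alum can bind released DNA and resemble dye-positive cells, while damaged macrophages can clump or stick to the cavity wall. We should gate on cells using an alum-only reference, but these effects should alter the size of the difference more than its direction.

So we expect the alum group to show both a higher proportion of necrotic cells and more IL-33 in the lavage. The PBS group should have a little handling-related death and IL-33 that is low or near the detection limit. Thirty minutes is a reasonable early sampling point, with the ELISA value representing recoverable soluble IL-33 and probably understating total release.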